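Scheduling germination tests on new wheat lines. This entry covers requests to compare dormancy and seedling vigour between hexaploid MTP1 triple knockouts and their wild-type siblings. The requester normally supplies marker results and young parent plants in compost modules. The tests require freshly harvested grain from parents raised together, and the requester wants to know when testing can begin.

1. Secure parental fertility before booking tests. Ordinary compost supplies enough zinc to sterilise both sexes in these knockouts, and soil with half that amount still prevents selfed seed.
2. Wash both genotypes' seedling roots clean, since adhering compost transfers zinc.
3. Plant in sand and perlite, mixed equally by volume, to minimise background zinc.
4. Feed three times weekly to maturity, limiting zinc to 0.005 µM to protect the flowers.
5. Confirm that pollen blackens with iodine and grain develops, because this rescue has had little testing. Then schedule from the expected harvest.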